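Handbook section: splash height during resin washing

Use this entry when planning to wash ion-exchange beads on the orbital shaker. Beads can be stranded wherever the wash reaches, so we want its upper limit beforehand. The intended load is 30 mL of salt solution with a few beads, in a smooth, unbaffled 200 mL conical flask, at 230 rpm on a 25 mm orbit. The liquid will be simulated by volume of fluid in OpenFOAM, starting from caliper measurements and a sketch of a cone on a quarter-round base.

1. Replace the quarter-round base, because it meets the cone at a kink. For 40 mL of water in a 250 mL flask at 250 rpm, that kink makes OpenFOAM's crest and tail too low, by roughly 15 mm at worst, and produces a spurious shoulder.
2. Record the maximum inner radius R, corner radius r and cone angle α from vertical, since these fix the junction.
3. Sweep the base arc through 90° + α. Begin the cone at height r(1 + sin α) and radius R − r(1 − cos α), so that the slopes match as they do in the glass.
4. Read heights where liquid fraction crosses 0.5. Sample farther from the wall if they are almost constant around the flask, because that indicates film.

A new user asks, "Will that definitely give the right height for my wash?"

No. It removes the shoulder and most of the error in the 250 mL water case, but the gain for your flask and fill could differ. It costs almost nothing and matches your real wall, so build it that way.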